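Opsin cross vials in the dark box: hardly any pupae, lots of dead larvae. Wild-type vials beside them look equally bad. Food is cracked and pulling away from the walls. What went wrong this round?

The food dried out. Cracking and shrinking from the walls are classic signs, and equally sick wild types point away from the opsin. What remains is to find out why it dried.

- Dry air is likeliest, especially if the box sits near a fan or vent. Add an open container of water and aim for 60 to 70% relative humidity, keeping some light-tight ventilation.
- The box may be running hot, which both dries food and kills larvae. Move it away from sunlight, power supplies and warm equipment, and keep it near 25°C.
- The food may have been old or poured too thin. Use fresh food, about 10 mL per standard vial, and store spares bagged in the fridge.

To tell these apart, look at vials from the same batch kept elsewhere. If they're moist, blame the box; if they're cracked too, suspect the batch or room humidity. A temperature and humidity logger left inside for a day will separate heat from dry air.

Reset the crosses now on fresh food with a dab of wet yeast paste, adding retinal as usual. Check every day or two under dim red light, and add a few drops of water if the surface looks dry. Keep a backup set in foil sleeves in a humidified incubator, and leave this round's stressed survivors out of behavioral experiments.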